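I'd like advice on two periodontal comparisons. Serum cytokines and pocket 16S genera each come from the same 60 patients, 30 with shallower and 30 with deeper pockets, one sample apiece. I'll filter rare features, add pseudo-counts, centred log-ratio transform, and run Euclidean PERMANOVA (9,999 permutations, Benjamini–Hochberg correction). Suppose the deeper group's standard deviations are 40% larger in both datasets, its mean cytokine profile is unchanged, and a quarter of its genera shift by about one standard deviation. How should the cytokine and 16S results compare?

Your concentrations and read counts first lose their rare features, then become log-ratios, which discards any change common to all features. Pseudo-counts mainly distort values near zero, and filtering limits that. I take your shifts and spreads to describe the transformed values.

The distances then carry both the difference in means and the extra spread, so could spread alone give a significant result? That is a serious problem when the smaller group is the more variable. With 30 patients per group and Euclidean distances, however, the roughly doubled variance feeds the numerator and denominator of pseudo-F about equally. The false-positive rate should stay close to 5%.

The extra spread also dilutes the genus shifts, but only modestly. Shifting a quarter of the genera by one standard deviation gives a pseudo-F of roughly 3.5 to 5, which is strong evidence across dozens of genera unless they are very tightly correlated.

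You should expect a non-significant cytokine result, with pseudo-F near 1 and R² around 2%, and a significant 16S result, with R² roughly 6 to 8%, that survives correction. The latter reflects a real shift in composition. A separate dispersion test would probably detect the wider spread in both datasets.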